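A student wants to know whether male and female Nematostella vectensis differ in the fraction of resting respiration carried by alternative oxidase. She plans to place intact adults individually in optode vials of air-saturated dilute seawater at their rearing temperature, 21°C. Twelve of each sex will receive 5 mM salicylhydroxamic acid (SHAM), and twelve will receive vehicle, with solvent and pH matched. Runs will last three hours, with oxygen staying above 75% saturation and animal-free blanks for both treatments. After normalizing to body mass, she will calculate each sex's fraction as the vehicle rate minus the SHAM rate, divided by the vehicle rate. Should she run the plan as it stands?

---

Several ordinary concerns are already covered. Oxygen above 75% saturation makes limitation unlikely, the rearing temperature avoids heat stress, and solvent and pH are matched. Blanks containing SHAM should reveal its direct effects on the optode or on oxygen in the water, although they cannot reveal reactions that require an animal.

The subtraction also assumes that the remaining respiration stays unchanged when alternative oxidase is blocked. However, that enzyme and the cytochrome pathway draw on the same ubiquinol pool. Blocking one leaves the pool more reduced, allowing the other to take up electrons as far as ATP demand and proton leak permit. Oxygen consumption can then fall by less than the flux the oxidase was carrying. Two sexes with identical fractions could appear different simply because they compensate differently.

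The tissue can also act on the inhibitor. At millimolar concentrations, SHAM affects other enzymes and can support oxygen consumption by some peroxidases, which the blanks would lack. Any contraction it provokes would alter both demand and oxygen delivery over three hours. The size of these effects in Nematostella is uncertain, but egg-laden females and males need not respond alike, and dividing by mass would not correct that.

She should not run the plan as it stands for this purpose. It measures the net response to SHAM, with a substantial risk that this misrepresents the resting fraction, even giving zero or negative values despite an active oxidase. The better plan is to measure oxygen isotope discrimination in uninhibited animals, since the two oxidases discriminate differently against oxygen-18. She should calibrate each pathway's endpoint separately in each sex, because diffusion through tissue can compress the difference, and calculate fractions only if those endpoints are clearly separated.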